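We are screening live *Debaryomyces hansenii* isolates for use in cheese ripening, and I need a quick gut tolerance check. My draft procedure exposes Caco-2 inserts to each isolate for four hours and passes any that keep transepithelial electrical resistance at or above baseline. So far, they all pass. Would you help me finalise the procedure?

Replace the pass criterion, because a damaging isolate could meet it. Live yeast can inflate resistance for around six hours while junctions loosen underneath. Few species have been examined, so verify yours with a tracer.

Apply 1 mg/mL Lucifer Yellow apically with each isolate, and measure basal fluorescence at the outset and hourly for seven hours or longer. Divide each treated well's fluorescence gain by the gain in yeast-free controls, then multiply by 100. Flag isolates reliably exceeding 100 as causing leakage. Keep resistance for accepting inserts before exposure.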